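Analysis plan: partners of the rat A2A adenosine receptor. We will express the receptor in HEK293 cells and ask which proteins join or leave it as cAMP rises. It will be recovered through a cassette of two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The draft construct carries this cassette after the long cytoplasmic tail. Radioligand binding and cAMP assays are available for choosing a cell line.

We will also build a construct ordered protein G domains, TEV site, SBP, receptor, and treat it as the leading candidate. On human A2A, the C-terminal cassette weakens agonist potency roughly 20-fold while sparing antagonist affinity, probably by hindering Gs coupling. The N-terminal version signals normally, although that end is short and has no signal peptide. The evidence is limited to the human receptor, so the rat constructs need their own test.

About three stable clones of each construct and of untagged receptor will undergo antagonist saturation binding to give Kd and Bmax. A normal Kd will not qualify a line, because antagonist binding does not require coupling. We will compare lines of similar Bmax, since spare receptors can mask a defect.

The deciding measure will be EC50(tagged)/EC50(untagged), taken from full CGS21680 concentration-response curves for cAMP. A construct will pass if this ratio is near one, judged against variation between clones, and its maximum response is comparable. Only passing lines will be used to identify partners.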